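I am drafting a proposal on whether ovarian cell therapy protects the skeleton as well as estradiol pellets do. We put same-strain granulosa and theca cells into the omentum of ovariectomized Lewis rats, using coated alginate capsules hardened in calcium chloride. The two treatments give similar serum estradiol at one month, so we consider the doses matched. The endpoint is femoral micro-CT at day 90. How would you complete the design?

Estradiol from such capsules can be level at one month and then dwindle from roughly day 40-60. Meanwhile, progesterone may stay constant, gonadotropins suppressed, and the grafts intact and viable with little fibrosis. Your doses could thus drift apart unnoticed, and you might credit a bone difference to the type of therapy when it reflects exposure.

First, and above all, budget for weekly estradiol in every arm through day 90, together with the other hormones. Days 60-90 are likely to tell you most. You need your own curves because experience differs across labs without explanation. Coated omental capsules can weaken, whereas uncoated subcutaneous beads can deliver for twelve weeks.

Second, add an arm that differs from your calcium capsules only in being crosslinked with strontium chloride. Settle the concentration by trying out capsule strength, cell survival and secretion beforehand. Strontium may keep estradiol steady and the gel free of visible mineral, but it has had little testing.

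Third, give each crosslinker its own ovariectomized, empty-capsule control, and include rats with intact ovaries. Strontium can act on bone directly, so your micro-CT results depend on that matching.

Fourth, quantify persistence before analyzing the femurs. Take treated minus empty-capsule mean estradiol at day 90 and divide it by the same difference at day 30. A result close to one supports sustained delivery. Also fit each rat's slope after day 40 and compare the crosslinkers.

Fifth, reserve early and late explants for von Kossa staining. If only the calcium arm mineralizes and loses estradiol, with progesterone flat, the gel is a better suspect than luteinization, although calcification remains an unproven mechanism. Losses in both arms, or rising progesterone, call for checking cell survival, oxygenation and luteinization.

Finally, interpret bone outcomes against the full estradiol curves, and confine your claims to these 90 days.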